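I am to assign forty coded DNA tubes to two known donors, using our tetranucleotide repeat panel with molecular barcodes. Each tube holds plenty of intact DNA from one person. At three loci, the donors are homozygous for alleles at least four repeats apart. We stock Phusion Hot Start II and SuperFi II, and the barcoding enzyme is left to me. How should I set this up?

Allele dropout is the obvious worry, but with abundant intact DNA I can give every reaction its full input.

What makes me pause is choosing between similarly specified enzymes to copy a repeat. Fidelity describes substitutions and doesn't predict stutter, the slippage that usually removes one repeat unit. For unknown reasons, barcoding with SuperFi II can give twice Phusion's stutter, even after consensus. That matters when a conclusion rests on a small signal next to a large allele.

Mine rests on the large allele itself. Each tube has one source, and the candidates lie four or more repeats apart. Even if a tenth of the reads come out one unit short, the dominant length will identify the same donor.

I'll use whichever enzyme is already open, run the ordinary protocol, and match each tube by its main alleles at those three loci.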